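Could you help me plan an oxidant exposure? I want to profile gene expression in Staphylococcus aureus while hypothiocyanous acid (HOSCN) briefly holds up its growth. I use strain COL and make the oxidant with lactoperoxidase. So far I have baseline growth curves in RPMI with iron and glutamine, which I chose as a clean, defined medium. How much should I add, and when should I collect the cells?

COL is more sensitive to HOSCN in LB than in supplemented RPMI. You might expect rich broth to quench the oxidant, but about 135–250 µM stalls growth in LB for one to two hours, whereas 250 µM does little in RPMI. You would probably need at least twice the dose in RPMI, which a dilute enzymatic stock may not deliver. I would therefore begin in LB.

1. Prepare HOSCN on the day and remove the enzyme by filtration. Assay it with 2-nitro-5-thiobenzoate, calculating molarity as ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path.
2. Bring three independent cultures to OD540 0.5 and divide each five ways. Always dose at this density, since the bacteria break down the oxidant.
3. Treat once with approximately 0, 95, 135, 175, or 250 µM. Equalize the volumes with buffer so that dilution cannot pass for inhibition.
4. Record OD for about four hours to see both the stall and the recovery.
5. Select a dose that keeps cells stalled beyond collection. About 175 µM suits an RNA harvest at 30 minutes.
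6. Verify that viable counts at collection are no lower than before dosing, as regrowth can conceal some killing.
7. Confirm induction of the reductase gene merA before sequencing. Look for around 30-fold on a Northern blot, which corresponds to about 100-fold by RNA-seq.

If your question requires the host-like conditions of RPMI, first try your top dose in both media using one batch. A delay only in LB points to the medium, while no delay in either means you should check the stock. Cells that keep growing in RPMI may still change their transcription.

The reason for the difference is unsettled, and the evidence is limited to COL at up to 250 µM. Titrate again whenever you change strain, density, medium, or oxidant.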